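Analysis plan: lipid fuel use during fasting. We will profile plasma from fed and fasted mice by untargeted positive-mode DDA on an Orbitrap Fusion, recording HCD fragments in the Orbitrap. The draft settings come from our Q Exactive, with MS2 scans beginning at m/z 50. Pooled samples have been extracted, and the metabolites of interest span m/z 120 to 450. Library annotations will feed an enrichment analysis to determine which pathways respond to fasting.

Fusion HCD scans detect fragments poorly above roughly five times their first mass. Starting at 50, although fine on a Q Exactive, would weaken annotations above about m/z 250 and bias enrichment toward pathways of small metabolites. We will therefore start at 85, extending useful coverage to about 425, and add an injection starting at 50 for precursors below 250. Because experience differs between laboratories, we will first run light, middle and heavy standards at 50, 70, 85 and 100, with other settings fixed, and adopt the lowest start that preserves heavy fragment intensity.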